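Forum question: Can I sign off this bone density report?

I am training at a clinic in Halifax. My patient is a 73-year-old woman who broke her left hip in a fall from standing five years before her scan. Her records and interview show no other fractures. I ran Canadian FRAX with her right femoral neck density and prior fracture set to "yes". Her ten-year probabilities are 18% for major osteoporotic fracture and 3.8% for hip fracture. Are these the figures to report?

Best answer: Yes, report them as they stand.

It is worth checking, because FRAX's prior fracture question ignores site and number. Even with bone density entered, the Canadian model runs low for two kinds of history more than two years old. After at least two fractures, you would multiply major osteoporotic fracture probability by 1.3 and hip probability by 1.7. After a single clinical vertebral fracture, you would multiply only the major fracture probability by 1.3. Your patient has broken one hip and nothing else, so she belongs to neither group.

Here is the route to signing off.

1. Confirm her age and the timing. She is over 40, and the fracture preceded the scan by five years, so the separate adjustment for fractures within two years does not arise.
2. Count her distinct, clinically diagnosed low-trauma fractures, leaving out the skull, neck, hands, ankles and feet. Her count is one, and it is not vertebral.
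3. Check that you used the Canadian model with femoral neck density and prior fracture marked "yes". You did.
4. Report 18% for major osteoporotic fracture and 3.8% for hip fracture.
5. Compare these with the usual thresholds. She is below 20% for major fracture and above 3% for hip fracture.

It may feel odd that so serious an injury earns no extra weight, but the ordinary calculation is adequate after a lone old hip fracture. One possible reason is that age and low bone density already capture much of the risk in people who survive those first years.

State the hip fracture clearly in the report, as you normally would, since it matters to treatment decisions in its own right. The probabilities themselves need no further work.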